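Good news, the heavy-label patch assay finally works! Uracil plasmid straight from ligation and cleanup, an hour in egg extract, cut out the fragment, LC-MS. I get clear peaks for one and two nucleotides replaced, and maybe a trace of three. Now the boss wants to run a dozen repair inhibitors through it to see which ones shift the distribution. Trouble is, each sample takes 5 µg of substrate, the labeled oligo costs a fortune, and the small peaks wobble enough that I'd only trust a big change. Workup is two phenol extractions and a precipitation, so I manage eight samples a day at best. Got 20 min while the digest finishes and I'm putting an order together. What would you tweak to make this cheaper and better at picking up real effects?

First, order DNA gyrase. Ligated plasmid is relaxed, which in Xenopus egg extract can hold patches to about two nucleotides, leaving inhibitors little to shift. Supercoiling should lengthen them, but check by treating half a prep with gyrase and ATP (three hours, 37°C), repurifying and comparing. Confirm supercoiling on an ethidium-free gel. Before reordering oligo, consider lower downstream GC, which favors longer patches, and a version labeled 5′ of the lesion to catch upstream replacement.

I'd screen with a cheaper readout and save LC-MS for hits. Use unlabeled uracil plasmid, about 100 to 200 ng per reaction, with radiolabeled dNTPs, then cut close to the lesion and run a denaturing gel. Stopping with SDS and proteinase K, followed by magnetic bead cleanup, lets you process dozens daily. Incorporation at successive positions reports patch length.

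Also order T5 exonuclease, for use before gyrase. Leftover nicked DNA can mimic longer patches and add scatter. Digest a test aliquot first, since losses may be substantial.

For LC-MS, use targeted acquisition and spike in an internal standard before cleanup, then try 1 to 2 µg. Include a T:A control and vehicle triplicates from one extract batch, and choose a time before repair plateaus, because an hour may hide partial inhibition.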